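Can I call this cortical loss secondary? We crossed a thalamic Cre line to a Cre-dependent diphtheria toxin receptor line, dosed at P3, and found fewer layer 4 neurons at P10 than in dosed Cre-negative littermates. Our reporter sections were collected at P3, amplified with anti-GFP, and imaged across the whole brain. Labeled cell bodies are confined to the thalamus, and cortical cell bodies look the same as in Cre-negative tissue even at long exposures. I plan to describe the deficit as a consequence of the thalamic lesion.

Yes, that is the reasonable reading. A reporter can mislead when it is examined only at the endpoint, because cells that were faintly labeled at injection can go dark later, hiding a direct target of the toxin. Your map comes from P3, the day you dosed, and it covers the counted tissue with sensitive detection. Fading between injection and analysis therefore cannot have hidden anything from it. Go ahead and report layer 4 as 100 × ablated count / dosed Cre-negative count, and interpret the deficit as secondary to thalamic ablation.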